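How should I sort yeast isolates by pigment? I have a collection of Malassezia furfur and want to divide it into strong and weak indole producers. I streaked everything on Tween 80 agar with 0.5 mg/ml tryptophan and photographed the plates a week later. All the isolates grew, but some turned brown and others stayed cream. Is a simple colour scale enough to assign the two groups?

Change the medium before scoring. At that dose, Tween 80 agar can leave capable producers pale, because browning depends on strain, carbon and inorganic sulfur as well as nitrogen.

Repeat the screen on peptone-free mDixon or a glucose, salts and lipid medium containing sulfate, adding no peptone or ammonium. Compare 0.1, 0.25 and 0.5 mg/ml tryptophan with each isolate's tryptophan-free control. Retest anything pale on the other base for about ten days, and confirm your choices by LC-MS. Nobody knows how often Tween 80 agar misleads, so compare your old and new groupings.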